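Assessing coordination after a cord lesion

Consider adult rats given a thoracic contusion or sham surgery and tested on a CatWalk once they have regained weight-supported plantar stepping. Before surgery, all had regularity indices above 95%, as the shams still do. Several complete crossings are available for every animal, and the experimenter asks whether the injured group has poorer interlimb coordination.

A gait score reveals injury only to the extent that healthy and injured animals differ on it. Where healthy animals already step irregularly, as A/J mice do at about 50% regularity, mild damage can be masked and paw-support patterns become preferable.

These rats start with nearly perfect step order, so that masking is absent. Use the regularity index as usual: 100 × 4 × normal step patterns / paw placements. Average at least three uninterrupted crossings per rat, compare groups at similar speeds with a two-sided test, and interpret a decrease as poorer coordination.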